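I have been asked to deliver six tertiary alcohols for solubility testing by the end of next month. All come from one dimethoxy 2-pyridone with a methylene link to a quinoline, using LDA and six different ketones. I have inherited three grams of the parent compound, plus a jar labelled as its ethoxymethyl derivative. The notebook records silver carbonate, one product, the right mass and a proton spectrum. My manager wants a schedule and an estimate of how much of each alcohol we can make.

I should identify what is in the jar by carbon NMR, and schedule a fresh protection with diisopropylethylamine in DMF, before promising any alcohols. A lone product from silver carbonate and chloromethyl ethyl ether is probably N-alkylated, even though silver sends ordinary halides to oxygen.

The notebook cannot help me, because both isomers weigh the same and either may show a 5.7 ppm singlet. I need the carbon attached to those protons. Near 91 ppm, I have the O-ether. At 71–78 ppm, I probably have the N-isomer, and I will confirm that by looking for HMBC correlations to both of nitrogen's ring neighbours.

Simply trying LDA and watching would mislead me. The N-isomer can go the proper wine-purple and deliver no adduct, presumably because its anion is too stable. I could spend weeks blaming wet ketones.

To make new stock, I will dissolve a little parent compound in dry DMF at 0.3 M, add 2 equivalents of the amine, and then add 3 of chloromethyl ethyl ether. That is a volatile carcinogen, so everything stays in the hood. After about 3 hours at room temperature, I will add water, extract with ethyl acetate and take a crude NMR ratio. Then I will run silica from 9:1 hexanes/ethyl acetate and check the carbon shift again. The selectivity is thinly documented, so I will scale up only afterwards. If it is poor, solvent polarity is my first variable, with less polar solvents likely to favour nitrogen.

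Next comes one pilot addition: verified O-ether in THF at −78 °C, 1.2 equivalents of LDA for 90 minutes, then ketone for 5 hours.

Provisionally, I will allow for losing a third to a half in protection and nearly half again in addition. My manager gets firm quantities once the pilot gives real product.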